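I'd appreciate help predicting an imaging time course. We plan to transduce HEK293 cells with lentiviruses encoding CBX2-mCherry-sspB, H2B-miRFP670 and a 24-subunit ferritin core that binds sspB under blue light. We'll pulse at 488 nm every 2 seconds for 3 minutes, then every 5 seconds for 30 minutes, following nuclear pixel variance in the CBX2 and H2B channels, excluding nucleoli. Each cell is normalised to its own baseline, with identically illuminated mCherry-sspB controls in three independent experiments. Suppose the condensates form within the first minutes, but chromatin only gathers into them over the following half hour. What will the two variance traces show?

A CBX2 fusion begins partly mobile and partly bound to chromatin. Within seconds of the first pulses, it is captured by a ferritin core, and the resulting multivalent particles condense. Moving the same fluorescence into fewer, brighter pixels raises variance. When pulses slow to every 5 seconds, the molecule experiences little change, because an iLID-type switch takes tens of seconds to relax. The condensates should therefore persist while nucleosomes are gradually drawn in.

A tagged H2B molecule mostly stays in its nucleosome throughout this half hour and goes wherever that DNA goes. The label could slightly alter packing, or contribute a free pool that dilutes contrast, but both effects are present at baseline and in the controls. To mimic compaction, it would have to move independently of DNA, specifically into CBX2 condensates, which is unlikely for a predominantly incorporated histone.

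Both fluorophores also experience repeated excitation, with about 450 activation pulses alongside imaging. Raw variance scales with intensity squared, so 10% bleaching lowers it by about 19%. The identically illuminated controls reveal this drift, and dividing variance by squared mean intensity largely removes it.

The CBX2 variance should rise steeply above its baseline of one during the first few minutes, then level off or change slowly as condensates mature. The H2B variance should stay near one initially, then climb gradually over the following half hour, probably by a smaller proportion because chromatin is already heterogeneous and only some of it moves. Control traces should stay flat or drift slightly downward. The lag between the two rises will reflect condensation preceding chromatin gathering.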